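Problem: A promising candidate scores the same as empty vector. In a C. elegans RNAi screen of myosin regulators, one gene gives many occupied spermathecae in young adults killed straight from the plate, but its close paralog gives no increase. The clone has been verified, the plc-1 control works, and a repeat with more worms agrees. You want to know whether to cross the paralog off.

Possible cause: Crawling may help push embryos through a weak spermatheca, although this is untested. A knockdown with normal occupancy can fail most transits when immobilized, and larger counts will not reliably expose it.

Remedy: Immobilize live young adults on 5% agarose with 0.05 µm polystyrene beads. Film first ovulations at one frame per second until exit or for 30 minutes. Use five animals, or at least ten after any abnormality. Compare timings and failures, including unfinished transits, with identically mounted controls. Cross the gene off only if the movies are also normal.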